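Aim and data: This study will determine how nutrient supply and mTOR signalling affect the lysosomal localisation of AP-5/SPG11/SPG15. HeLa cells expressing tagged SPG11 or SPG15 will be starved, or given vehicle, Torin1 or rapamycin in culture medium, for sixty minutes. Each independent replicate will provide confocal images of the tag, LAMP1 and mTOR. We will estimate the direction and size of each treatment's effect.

Primary contrasts: We predict that starvation will raise recruitment and that each inhibitor will reduce it below vehicle. These arms will not be pooled, because starvation removes mTORC1 from lysosomes while the inhibitors retain it there, potentially blocking the complex. The mTOR channel will verify this difference.

Using a single threshold and retaining zero-count cells, we will express mean puncta per cell relative to the same replicate's vehicle. Ratios should exceed one for starvation and fall under one for both drugs. No effect size is prespecified, and competition will be reported as a hypothesis.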